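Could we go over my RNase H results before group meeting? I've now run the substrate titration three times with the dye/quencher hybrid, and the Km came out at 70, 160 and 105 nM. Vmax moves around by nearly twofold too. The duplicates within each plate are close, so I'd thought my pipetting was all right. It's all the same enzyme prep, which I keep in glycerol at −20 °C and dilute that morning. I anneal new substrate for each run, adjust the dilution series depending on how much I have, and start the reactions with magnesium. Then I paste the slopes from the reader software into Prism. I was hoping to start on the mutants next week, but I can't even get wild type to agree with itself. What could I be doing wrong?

Your pipetting is probably fine. Tight duplicates point to something that changes between runs, and I'd suspect the substrate first.

1. Each annealing may give a different amount of intact hybrid. Make one large batch from quantified strands, with a slight excess of the quencher strand if the labels are on separate strands, and freeze aliquots. Check it on a native gel.
2. Changing the series can shift Km and Vmax together, especially if it misses the plateau. Always use the same eight twofold dilutions from 1 µM.
3. Dilute enzyme loses activity, and glycerol stocks pipette poorly, both mainly affecting Vmax. Transfer at least 5 µL into cold buffer with 0.1 mg/mL BSA just before use.
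4. Automatic slopes may include curvature. Fit only the first 10% of cleavage, prewarm the plate, and add magnesium to a few wells at a time. Fix the gain and convert to nM using fully digested substrate.

Before group meeting, refit the raw traces and compare the Km confidence intervals in Prism. If they're wide, the runs may hardly disagree. Then test any leftover substrate batches with one enzyme dilution, and one batch with three independent dilutions, to see which varies.

Start the mutants once wild type repeats within about 30%, and include it on every plate as your reference.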